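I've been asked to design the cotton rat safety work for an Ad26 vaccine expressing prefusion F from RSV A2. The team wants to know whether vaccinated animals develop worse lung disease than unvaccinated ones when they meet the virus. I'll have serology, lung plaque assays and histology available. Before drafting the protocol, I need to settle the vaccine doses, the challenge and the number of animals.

The usual approach is to titrate the vaccine down and challenge with A2, and its flaw is that it splits the animals into seropositive ones with no culturable lung virus and seronegative ones that get infected. I'd have almost nothing in between, yet antibodies plus lung infection is the combination regarded as most revealing for enhanced disease.

My instinct would be to go from 10⁵ to 10⁶ pfu. That still gives next to no breakthrough, and it tends to push up alveolitis in vaccinated and control animals alike. I'd be muddying the very score I care about.

What works is RSV B Wash 18537 on top of a barely seroconverting vaccine dose. Antigenic mismatch is probably why, though the strain might just grow better in lung. I don't need to resolve that to use it.

So I'll give one intramuscular dose, measure antibodies at week 7, put 10⁵ pfu of B Wash in intranasally, and take lungs five days later for plaques and blinded histology. The useful window is 2×10⁵ to 6×10⁵ particles. I can expect something like one in two animals to be seropositive and infected at the bottom of it, and one in five at the top. By 10⁶ they're rare. For fifteen such animals, that means about thirty at the low dose against seventy-five at the high one.

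I'll keep three categories apart: seronegative infected, seropositive infected and seropositive protected. Each gets compared with mock-vaccinated, previously infected and formalin-inactivated RSV controls. There are reports of enhancement without culturable virus, so protected lungs get scored too, and I still want a broad dose range.

If someone insisted on A2, I could add NS1 RT-qPCR, but it would only show RNA. I'm writing in B Wash, with thirty animals at 2×10⁵ particles and smaller groups at higher doses.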